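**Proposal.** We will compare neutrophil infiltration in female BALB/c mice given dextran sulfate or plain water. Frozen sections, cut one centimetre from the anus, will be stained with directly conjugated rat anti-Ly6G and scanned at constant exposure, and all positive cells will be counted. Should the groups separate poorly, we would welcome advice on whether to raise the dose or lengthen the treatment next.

**Review.** Most readers would blame poor separation on a secondary antibody binding the gut's own immunoglobulin, but your direct conjugate needs no secondary.

My concern is that positivity for one molecule is the whole definition of the cell. Markers acquire the name "specific" from a limited range of tissues, and in another tissue they may label extra lineages, which get counted as the intended one. In retinal cultures, migrating support cells can carry the axon marker βIII-tubulin and be scored as nerve regrowth.

Here the extra lineage is the lining itself. Distal colonocytes strongly express Ly6G RNA and protein in uninflamed mice, although proximal epithelium shows little or none. Your water controls would score high despite having very few neutrophils, while ulceration could remove positive epithelium from treated mice as neutrophils arrive. You might then conclude that a perfectly good colitis had failed.

Before making the animals sicker, change the readout. An isotype control or stricter threshold cannot correct for real expression. Stain spare sections for neutrophil elastase with EpCAM and DAPI, identify epithelial cells first, and accept only elastase-positive cells that lack EpCAM. Score crypt abscesses manually, and confirm ring-shaped or lobed nuclei in a subset. Water controls should then be close to zero. Revisit the dose only if this count also fails to separate the groups.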